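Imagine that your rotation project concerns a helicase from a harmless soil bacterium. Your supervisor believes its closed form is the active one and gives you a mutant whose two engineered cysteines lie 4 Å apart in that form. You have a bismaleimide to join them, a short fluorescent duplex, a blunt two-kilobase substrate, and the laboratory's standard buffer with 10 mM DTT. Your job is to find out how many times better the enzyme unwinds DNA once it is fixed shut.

The hard part is getting enzyme that is not fixed shut. Leaving out the crosslinker may not do it, because those cysteines can make a disulfide that seems able to withstand your buffer. Call the fraction locked this way f. Provided the activities add and either lock is equally good, you can never observe activation greater than one over f. With half your control locked, twofold is your ceiling.

So begin by treating the untreated mutant as a powerful helicase. Try 10 to 500 nanomolar and collect points inside the first minute. At 40 base pairs per second, your long substrate would take only 50 seconds after loading. It may also need single-stranded DNA binding protein.

Next, build your reference. Reduce the protein fully, clear away the reductant, and crosslink straight away, while the thiols are still free to react.

Now comes the experiment that matters most. Put reference, untreated mutant and wild type into fresh DTT at 0, 10, 25, 50, 100 and 150 millimolar. The chemical link holds throughout. When untreated mutant alone loses activity, think disulfide. When all three suffer, think general inhibition.

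Divide untreated activity by reference activity, and take the least DTT and time that bring this ratio to its floor. You might start at 100 millimolar, pH 8, for 30 to 60 minutes at room temperature, though that recipe is unvalidated.

Then hold your chosen concentration in both assays, since diluting or desalting invites the bond back. If the assay cannot cope, switch to a matching variant with one cysteine. Or cap the reduced pair, using that variant to see whether caps themselves cost activity.

Finally, inspect protein from the actual reaction conditions. Acid-quench it, denature and alkylate it, and run mass spectrometry or a nonreducing gel with reduced and oxidized standards. Unlocking may demand more than about 50 millimolar, but the evidence is indirect and confined to one helicase, so your own check has the last word.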